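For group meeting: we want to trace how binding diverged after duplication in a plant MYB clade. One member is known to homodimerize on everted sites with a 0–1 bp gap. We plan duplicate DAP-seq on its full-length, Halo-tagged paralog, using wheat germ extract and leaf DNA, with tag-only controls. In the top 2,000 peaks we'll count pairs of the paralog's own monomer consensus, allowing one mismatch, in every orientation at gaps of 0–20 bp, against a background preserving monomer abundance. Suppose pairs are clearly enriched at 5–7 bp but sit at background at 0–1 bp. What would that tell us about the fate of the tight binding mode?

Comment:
We would be tempted to say that the paralog traded tight binding for wider spacing, so we should work out whether our count could miss a tight mode that still exists. An abundance of single sites would not create the pattern, because our background preserves monomer frequency. Leaf DNA retains methylation, which could hide some sites, but is unlikely to erase one spacing while sparing the same half-sites a few bases farther apart.

The Halo tag could hinder close packing, or a wheat germ protein could assist wider pairing, and tag-only controls would exclude neither. Still, we have no particular evidence for either effect, and full-length protein should retain its dimerization surfaces. Taking only the top 2,000 peaks is a similar limitation, restricting our conclusion to the stronger sites without making it wrong.

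The more serious issue is that our search may not detect the two arrangements equally well. At 5–7 bp, each subunit has room to read something close to its monomer consensus. At 0–1 bp, the subunits crowd the same stretch of DNA, and shared bases, protein contacts and altered groove shape can change what each half-site looks like. Strong cooperativity can also let one half decay well beyond a single mismatch. A tight dimer could therefore occupy many of our best peaks through a composite sequence that we would score as one monomer or none. Knowing that the other member binds tightly does not establish that this counting rule would detect even its sites.

We would read the result as good evidence that the paralog favors 5–7 bp among consensus-like pairs, while leaving the fate of the tight mode unresolved. Loss is possible, but the risk of a false negative is too substantial for us to claim it. Before drawing that evolutionary step, we will search the same peaks for tight composite motifs without requiring two monomer matches, and check that this search recovers the known member's established sites.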